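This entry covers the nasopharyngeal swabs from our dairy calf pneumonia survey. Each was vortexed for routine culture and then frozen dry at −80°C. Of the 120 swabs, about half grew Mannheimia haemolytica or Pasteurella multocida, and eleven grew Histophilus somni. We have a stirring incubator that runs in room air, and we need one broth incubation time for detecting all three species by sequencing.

Most people would write off H. somni for lack of CO₂ and harvest when total growth stops, near 10 hours. Yet it can multiply from swabs in aerated broth, peaking around 14 hours, long after M. haemolytica levels off near 8.

1. Select culture-positive and culture-negative swabs for each species, because negatives can also give signal.
2. Stir each head vigorously at 35°C in 14 mL of brain heart infusion with 1% glucose. Use a permeable seal to admit air.
3. Pellet 1 mL at the start and every two hours from 8 to at least 16, so that late peaks are visible.
4. Run species-specific and 16S qPCR, since 16S alone mostly follows the dominant organisms.
5. Plot each species with positives and negatives apart. Otherwise, the many swabs without H. somni can conceal its rise.
6. Adopt the hour when all three are jointly highest in positives and distinct from negatives. Expect 14 hours, but trust your own curves, because that figure is provisional.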